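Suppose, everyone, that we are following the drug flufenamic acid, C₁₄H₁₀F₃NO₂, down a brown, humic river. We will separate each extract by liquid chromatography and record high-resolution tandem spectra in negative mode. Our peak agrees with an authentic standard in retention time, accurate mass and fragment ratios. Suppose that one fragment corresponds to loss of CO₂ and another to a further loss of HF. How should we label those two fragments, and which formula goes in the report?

A hasty report would call this formula uncertain because a fluorine loss has turned up in river organic matter, and it would be throwing doubt on a sound identification.

Think about when such a loss deserves attention. In terrestrial dissolved organic matter, some precursors assigned with only C, H, N, O and S match losses containing P, Cl or F. The evidence is limited and the cause is open. For those unknowns, you search a broad loss list before filtering, because the filter would remove any match that disputes the assignment.

Now look at our formula. It already has three fluorine atoms, and an authentic standard backs it up. Losing HF contradicts nothing.

So we do the ordinary thing. Subtract each fragment's m/z from that of the deprotonated molecule, allow only losses that its atoms can supply, and check the mass errors. CO₂ accounts for 43.9898 Da, and HF for another 20.0062 Da. Label the fragments as loss of CO₂ and loss of CO₂ plus HF, and report C₁₄H₁₀F₃NO₂.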